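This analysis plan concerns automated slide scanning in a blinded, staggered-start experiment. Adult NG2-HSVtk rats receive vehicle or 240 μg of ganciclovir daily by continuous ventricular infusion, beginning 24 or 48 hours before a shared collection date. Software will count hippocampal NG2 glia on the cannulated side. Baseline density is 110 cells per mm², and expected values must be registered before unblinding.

We will multiply baseline by approximately 0.15 at 24 hours and by under 0.01 at 48 hours, predicting about 17 cells per mm² and then about one or fewer. We will not raise these values to reflect scarce resting division, because replacement proliferation appears to make almost all remaining cells drug-sensitive within two days. Nearly empty images will therefore be retained unless staining controls fail. Since depletion is inconsistent across laboratories, a blinded observer will test these expectations by manually counting cells positive for both NG2 and Olig2.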